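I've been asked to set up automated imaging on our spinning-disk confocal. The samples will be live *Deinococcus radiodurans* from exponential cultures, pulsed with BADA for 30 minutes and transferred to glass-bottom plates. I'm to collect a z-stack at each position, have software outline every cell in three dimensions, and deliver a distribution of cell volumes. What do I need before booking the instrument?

My software will need a visible boundary between sisters, and BADA won't reliably supply one. With this pulse in these cells, the outer wall lights up while septa can stay dark. Finer optical sections won't outline an unlabeled partition, so I could get a tidy object with twice the true cell volume.

I therefore need a second channel for Nile Red, which shows those septa through their membranes. Whether BADA has trouble getting there or is poorly incorporated or retained is unsettled, but the counterstain helps in either case.

I'll shake the cells in TGY2x with 31 µM BADA at 30 °C for 15 minutes, then add 15 µM Nile Red for 15 more. After rinsing in medium, I'll image straight away, staggering the samples so none sits waiting.

Red has poorer signal-to-noise, so I should review it by itself instead of trusting an overlay. I'll book both lasers and split objects at complete red septa before calculating any volumes.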